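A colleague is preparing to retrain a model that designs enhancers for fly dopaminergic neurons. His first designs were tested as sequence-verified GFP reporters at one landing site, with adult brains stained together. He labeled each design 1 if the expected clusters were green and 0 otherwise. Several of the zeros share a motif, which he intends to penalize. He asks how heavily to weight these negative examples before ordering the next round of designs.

Co-stain every line labeled 0 for tyrosine hydroxylase and GFP before choosing any weights. Those zeros assume that the dopaminergic neurons are still present and have kept their identity, which correct inserts, one landing site and green sister lines do not establish. Otherwise the model could learn that a motif silences expression when the lines carrying it actually lack the cells, and a harmful phenotype would go unnoticed.

Image the relevant clusters completely in about ten age-matched brains per line, beside a positive line, and then relabel. Assign 1 where marker-positive target neurons contain GFP. Keep 0 only where the marker pattern is normal and GFP is undetectable. Where both are absent, record "inconclusive" and withhold the activity label from training. Restain if the marker is missing throughout the brain.

Next, check whether the motif is still associated with the confirmed zeros. If it tracks the inconclusive lines, examine a second marker and independent transformants before blaming it for cell loss.

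Keep unresolved designs in the total when quoting the first round's hit rate, since removing them could flatter the model.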